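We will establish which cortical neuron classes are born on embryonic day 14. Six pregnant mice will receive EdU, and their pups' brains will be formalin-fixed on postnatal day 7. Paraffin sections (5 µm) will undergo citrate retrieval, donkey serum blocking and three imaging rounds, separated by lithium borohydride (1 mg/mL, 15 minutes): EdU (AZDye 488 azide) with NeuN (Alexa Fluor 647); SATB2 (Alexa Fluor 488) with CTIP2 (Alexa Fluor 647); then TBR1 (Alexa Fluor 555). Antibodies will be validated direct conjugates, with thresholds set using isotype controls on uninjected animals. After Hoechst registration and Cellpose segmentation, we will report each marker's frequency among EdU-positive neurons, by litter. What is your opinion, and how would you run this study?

The result depends on assigning nuclear fluorescence to the correct staining round. EdU and SATB2 are both nuclear and are read consecutively with essentially the same dye, so the microscope cannot distinguish new SATB2 staining from surviving EdU signal. Borohydride can adequately reduce ordinary antibody staining in this channel, but click labeling can be far brighter, especially in neurons that stopped dividing just after the pulse. Even a small surviving fraction could exceed the SATB2 threshold.

If no neurons born on day 14 expressed SATB2, that residue could still make many appear positive. The error would fall precisely on the cells being counted and would look credible, because many neurons born then should express SATB2. Isotype controls from uninjected animals contain no EdU and cannot reveal it.

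NeuN and CTIP2 also share a channel, but Alexa Fluor 647 is a readily reduced cyanine carried here at ordinary antibody density, making carryover much less likely. TBR1 has its own channel. Formalin autofluorescence is represented in the existing controls, and thin sections limit false coexpression from overlapping nuclei. Dilution of EdU through further divisions means that weakly labeled cells may be born later, which limits dating precision without undermining the design. Genuine overlap among the markers is accommodated by reporting each frequency separately.

The study should run with one change: move the EdU click reaction to the third round, alongside TBR1, so that SATB2 is recorded before any dye is attached to DNA. The incorporated alkyne should tolerate borohydride. As a precaution, image the 488 channel after the second bleach and before clicking, so that any remaining SATB2 signal is measured and excluded from the EdU call. How much carryover the original order would produce is uncertain, but the risk of inflating the SATB2 fraction is credible, and reordering is very likely to remove it.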